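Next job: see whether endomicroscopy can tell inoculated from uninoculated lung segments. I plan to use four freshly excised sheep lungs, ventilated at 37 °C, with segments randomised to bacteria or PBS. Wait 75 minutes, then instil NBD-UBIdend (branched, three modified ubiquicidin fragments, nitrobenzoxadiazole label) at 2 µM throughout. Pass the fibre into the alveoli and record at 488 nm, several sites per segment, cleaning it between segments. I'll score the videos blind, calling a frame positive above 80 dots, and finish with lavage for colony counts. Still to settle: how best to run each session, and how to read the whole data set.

NBD is dim in water and bright in a hydrophobic environment, so bacteria light up when the probe enters their membranes, without a wash step. Surfactant is also lipid, so could it light up too? To mimic infection, it would have to produce more than 80 discrete dots per frame, whereas a thin lining film should mostly add diffuse glow. To mask infection, it would have to outcompete bacteria for a multivalent cationic probe that favours their strongly anionic surfaces, and surfactant is mostly zwitterionic phosphatidylcholine. Some background is plausible, but PBS segments get the same probe in the same surfactant, so the comparison already accounts for it. No redesign is needed.

For each session, I'll keep ventilation, instilled volumes, laser power and the delay from probe to imaging constant, staggering inoculations to hold the 75 minutes. I'll use well-separated segments and separate catheters, record equal lengths of video once alveolar elastin is in focus, and discard motion-blurred frames before unblinding.

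Each segment gets one score, its percentage of positive frames averaged across sites. I'll compare treatments within each lung and show all four lungs, since frames are not independent replicates. Colony counts will confirm which segments held bacteria.

If inoculated segments consistently score higher and culture heavily, while PBS segments stay low on both measures, endomicroscopy distinguishes them in this model at the bacterial load tested.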